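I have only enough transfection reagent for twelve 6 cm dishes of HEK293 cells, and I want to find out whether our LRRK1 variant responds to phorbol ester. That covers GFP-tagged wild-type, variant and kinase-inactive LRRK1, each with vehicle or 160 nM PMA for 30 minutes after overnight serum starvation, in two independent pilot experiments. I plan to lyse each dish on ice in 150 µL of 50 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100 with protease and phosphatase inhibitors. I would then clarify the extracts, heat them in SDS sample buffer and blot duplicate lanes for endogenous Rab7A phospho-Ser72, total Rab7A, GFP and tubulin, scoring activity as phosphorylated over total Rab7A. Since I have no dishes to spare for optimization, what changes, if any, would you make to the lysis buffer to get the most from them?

Your readout is a phosphate that LRRK1 puts on Rab7A while the cells are alive, so the buffer only has to extract Rab7A and keep that phosphate in place until the sample is denatured.

Rab7A is prenylated and sits on membranes, which might tempt you toward more detergent. But 150 µL of 1% Triton contains about 1.5 mg of it, against perhaps a few tenths of a milligram of lipid in the dish. That should already dissolve the endosomal membranes, leaving little for extra Triton to recover. Going much harsher would release DNA and nuclear proteins, making the lysate harder to load without enriching your target. The volume is sensible too. A nearly confluent dish should give you a few milligrams of protein per milliliter, comfortably enough for duplicate lanes.

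The next concern is whether phosphorylation changes after lysis. Loss is covered by the ice and phosphatase inhibitors. Continued kinase activity should be negligible, because the extract is cold, its ATP is diluted and you have added no magnesium. Nor do you need magnesium or nucleotide to hold Rab7A in its native shape. That could matter for a pulldown or a kinase assay in a tube, but you are about to heat it in SDS.

Some LRRK1 might remain in the pellet, particularly if the variant folds poorly. That would affect how you read the GFP band, but it would not undo phosphorylation that had already happened. Each construct has its own vehicle control, you normalize to total Rab7A from the same extract, and the kinase-inactive dishes show how much of the PMA response occurs without activity from the transfected protein.

I would make no changes, and I am quite confident that the buffer will not be what limits this pilot. Go ahead with all twelve dishes as planned.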